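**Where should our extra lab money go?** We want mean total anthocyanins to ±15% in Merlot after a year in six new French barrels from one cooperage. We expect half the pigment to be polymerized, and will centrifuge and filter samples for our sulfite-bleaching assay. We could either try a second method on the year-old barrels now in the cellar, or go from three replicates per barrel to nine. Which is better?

**Best answer:** Haze is what people usually fear in a color assay, but you are clarifying the samples. What catches my eye is that your result is a leftover, one measurement less another. When little is left, slight real differences between samples become proportionally huge, and repeating the measurement only confirms them.

Here, scaled sulfite-resistant color is deducted from total color in acid, and after a year it cancels much of it. That is probably why anthocyanins measured this way can have a coefficient of variation (CV) of 30–50% among barrels from one cooperage, tenfold that of color intensity. If triplicate means vary by 37%, even eliminating assay noise leaves about 36%. You would triple the bench work and still report nearly ±39%, when ±15% needs about 26 barrels.

Try the second method. HPLC or the pH-differential assay can give 3–10% in other wines, but the evidence rests on few barrels and the difference is unexplained. Draw a sample from each year-old barrel, divide it between bleaching and the new method, and calculate both CVs from the individual barrel means. If the new one is around 10%, switch to it and keep your six barrels, since about five would meet your target.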